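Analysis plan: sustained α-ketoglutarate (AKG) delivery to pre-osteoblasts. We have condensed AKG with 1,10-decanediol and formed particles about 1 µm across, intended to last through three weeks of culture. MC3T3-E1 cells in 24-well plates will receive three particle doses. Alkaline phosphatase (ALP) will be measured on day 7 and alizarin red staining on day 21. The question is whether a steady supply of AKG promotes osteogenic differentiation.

First, add a 1,8-octanediol polyester and make it the primary test material, because the diol can reverse the outcome. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst, precipitate from dichloromethane into methanol, and form particles matching the existing size.

Pre-osteoblasts engulf these particles, and hydrolysis frees one diol for every AKG. Decanediol particles can suppress ALP, probably partly through diol toxicity, whereas octanediol particles tend to raise it. Testing decanediol alone could therefore make AKG appear harmful.

Titrate around 60 µg per well. Declare a formulation osteogenic only if both ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. A harmless diol-only result will not clear the polymer, since uptake may concentrate diol inside cells. Also measure macrophage cytokine expression with and without lipopolysaccharide, because decanediol particles can amplify an existing inflammatory response.

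Secondary analyses will examine smaller and PEG-containing octanediol particles, each titrated separately. Evidence for the diol ranking is limited, so we will report each polymer's result individually.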